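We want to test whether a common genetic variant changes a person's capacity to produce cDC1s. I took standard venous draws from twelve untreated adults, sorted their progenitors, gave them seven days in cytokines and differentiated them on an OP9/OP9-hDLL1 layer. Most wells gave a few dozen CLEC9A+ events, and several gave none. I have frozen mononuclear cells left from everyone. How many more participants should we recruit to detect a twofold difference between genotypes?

Sparse, erratic counts are what you can get when progenitors from unmobilized blood go through a protocol meant for cord or mobilized cells. They may barely divide without feeders and then fare poorly on OP9. Your variance could largely reflect failing cultures, making it a poor basis for recruitment.

Re-sort from the frozen stocks and drop the seven-day step. Place 1,000 progenitors per round-bottom 96-well directly on day-old feeders comprising 2,250 human marrow mesenchymal stromal cells (16 Gy) and 750 OP9-hDLL1 (30 Gy). Provide FLT3L at 100 ng/mL; SCF, TPO and GM-CSF at 5; IL-7 at 1; and M-CSF at 0.5. Half-feed every six to seven days and harvest everyone on one fixed day between 14 and 21. Growth should approach 100-fold, around tenfold better than with mouse feeders alone, with more of it cDC1-like.

This advantage is not consistent across laboratories, so first verify it side by side in a few participants. Then calculate the between-person standard deviation, s, of log2 gated yield per progenitor. For 80% power at 5% significance, you need approximately 16s² people per genotype, and a few more if that number is small.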